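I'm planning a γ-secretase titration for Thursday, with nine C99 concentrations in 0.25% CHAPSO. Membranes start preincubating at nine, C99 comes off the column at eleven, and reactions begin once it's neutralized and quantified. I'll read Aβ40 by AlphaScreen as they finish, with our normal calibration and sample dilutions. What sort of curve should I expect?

With any purified protein, I ask how long it has to change before use. ACE2, for instance, sheds its purification tag during days in culture, probably by digesting it. For C99 the troublesome wait is in the freezer. Stored aliquots, particularly after a week, can reach a fine plateau while the low points wander or jump, probably because aggregates cross-link the beads.

That requires time in storage, and your timetable contains none. The substrate goes from column to reaction, and the products go directly to the reader.

Expect an ordinary saturation curve, rising almost linearly and then levelling off. Go ahead as planned, fit v = Vmax[S]/(Km + [S]), and report an apparent Km for Aβ40.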